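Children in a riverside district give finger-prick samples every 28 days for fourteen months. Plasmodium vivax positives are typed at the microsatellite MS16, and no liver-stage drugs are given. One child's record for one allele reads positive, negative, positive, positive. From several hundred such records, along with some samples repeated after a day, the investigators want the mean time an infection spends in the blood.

Let q be the chance of detecting a genotype that is present. If one infection spans all four visits, this record has probability q³(1−q). If it clears before the second visit and relapses before the third, the probability is q³. At q = 0.5, the divided history fits twice as well, before weighting by how probable each history is.

Those weights depend on duration and relapse rate, which are learned from the same ambiguous records. Shorter episodes require faster relapse, and faster relapse permits shorter episodes. Fits therefore tend to understate both duration and time to relapse, even with narrow posteriors. This is a tendency seen in one model family, and the arithmetic does not guarantee it.

It follows that we need m(d), the estimate obtained when the true mean is d. Simulate the 28-day design up to several times the fitted mean, varying Weibull shape, relapse rate and q around the paired-sample value. Refit under unchanged priors, and retain every d whose m(d) resembles the real estimate.

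Unless m(d) tracks long durations, report a probable lower bound, with the true mean possibly far above the credible interval.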